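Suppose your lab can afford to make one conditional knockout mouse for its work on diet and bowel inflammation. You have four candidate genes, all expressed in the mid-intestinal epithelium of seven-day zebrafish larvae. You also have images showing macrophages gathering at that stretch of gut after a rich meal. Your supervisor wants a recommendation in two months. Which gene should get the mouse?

To choose well, you need to know which gene the response depends on, and expression alone cannot tell you. You might inject morpholinos into eggs, but a week later they are mostly spent, and you could discard your best candidate on a false negative.

Instead, let the larvae swim in the morpholino. Many of you will object that an ordinary oligo stays outside cells or gets stuck in endosomes. However, one specialized stretch of mid-intestine constantly takes in gut contents by pinocytosis, and there enough oligo gets through to work. No needle or carrier is involved.

For each gene, place six-day larvae in fish water containing 20 micromolar morpholino, with siblings in a matched control. Wait 24 hours, then feed, and keep the oligo in the water to the end. Give stable proteins about 48 hours. Count macrophages at that stretch alone.

Next, verify delivery, because experience with this technique is limited. A fluorescein-tagged oligo should mark the same region as a two-hour soak in horseradish peroxidase at 10 milligrams per millilitre. By flow cytometry, it should appear in cytokeratin-positive epithelium and be absent from macrophages and neutrophils. As a positive control, two days in untagged anti-GFP oligo should partly dim that region in a GFP fish.

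Then measure each knockdown where it happens. For translation blockers, measure protein. For splice blockers, sort tagged cells from 50 to 100 pooled guts and run quantitative RT-PCR against tagged controls. Retest your hits with a second oligo and a range of doses, and put fluorescent microspheres in the food to check that the fish eat and pass it normally.

Now you can recommend a gene whose partial loss reproducibly blunts recruitment. Remember that the four knockdowns may differ in depth, so small differences make a poor ranking. List the negatives as unresolved, since the remaining protein may have been enough.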